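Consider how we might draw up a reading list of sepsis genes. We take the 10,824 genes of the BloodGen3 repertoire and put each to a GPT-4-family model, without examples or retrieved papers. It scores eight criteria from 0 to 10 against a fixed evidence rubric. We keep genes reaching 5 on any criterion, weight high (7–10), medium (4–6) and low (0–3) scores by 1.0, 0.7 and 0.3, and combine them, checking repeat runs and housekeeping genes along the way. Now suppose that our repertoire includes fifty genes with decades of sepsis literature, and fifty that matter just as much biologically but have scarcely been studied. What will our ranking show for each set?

Without retrieved papers, the model draws on what its training text says about each gene, and the rubric rewards existing evidence. Decades of sepsis research supply associations with mechanisms, biomarkers and treatment. An equally important but scarcely studied gene supplies few, and the model has no independent access to its biological importance.

A different model version could shift scores and move borderline genes across the threshold of 5. To change this comparison, though, it would have to erase a gap of several points across multiple criteria. Versions learn from broadly overlapping literature, so reshuffling within each set is much likelier than reversal between them.

The model might also credit an obscure gene by analogy with a familiar family member. Because one score of 5 is enough for retention, some such genes may pass. They are unlikely to rank highly, since their remaining scores will be low and the weighting further favours high scores.

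The fifty well-studied genes should therefore nearly all be retained and cluster towards the top. Most of the fifty neglected genes should be dropped or rank low, often alongside housekeeping genes. Repeat runs should reproduce this separation. For a reading list, that is appropriate, because the ranking identifies genes with sepsis literature to read. A low position means that little evidence is known to the model, and should not be taken to mean that the gene is unimportant in sepsis.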